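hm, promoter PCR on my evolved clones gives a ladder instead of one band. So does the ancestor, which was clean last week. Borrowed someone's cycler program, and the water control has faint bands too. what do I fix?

Fix the cycler program first. Since the ancestor was clean last week, the likeliest cause is mispriming from an annealing temperature that's too low for your primers. The water bands could be primer dimers from the same problem, or separate contamination.

1. Restore your own program. Check the borrowed one for lower annealing, a touchdown step, extra cycles or a long extension. If yours is lost, use the polymerase maker's annealing calculator and 28 to 30 cycles, extending for about 1 minute per kb with Taq or 20 to 30 seconds per kb with Q5 or Phusion.

2. Check the sizes of the water bands. Fuzzy bands below about 100 bp are probably primer dimers, which a hot-start enzyme or setting up on ice should reduce. A band at your product size, or a ladder matching the samples, suggests contaminating DNA. In that case, replace the water, master mix and working primers, clean the bench and pipettes with 10% bleach followed by water, and use filter tips away from where you open PCR products.

3. Cut back the template if you're using colonies or a new prep, since overloading encourages extra bands. Use 1 µL of a colony suspended in 50 µL of water, or 1 to 10 ng of genomic DNA.

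To separate these in one run, use your original program on the ancestor and a water control, each with both old and fresh reagents. If both sets are clean, it was the program. If only the old set misbehaves, discard those reagents. If both water controls still show product, suspect the primer stocks and reorder.

If the ancestor still gives a ladder with a clean blank, run an annealing gradient from about 55 to 68 °C and take the highest temperature that gives a strong single band. Hold off on sequencing or interpreting the evolved clones until both controls behave. Any size differences that remain then could be real insertions or duplications.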